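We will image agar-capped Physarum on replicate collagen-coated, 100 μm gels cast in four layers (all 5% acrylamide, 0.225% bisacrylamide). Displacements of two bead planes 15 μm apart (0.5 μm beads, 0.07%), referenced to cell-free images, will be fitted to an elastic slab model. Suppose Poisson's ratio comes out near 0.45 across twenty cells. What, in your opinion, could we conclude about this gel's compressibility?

You could conclude that the gel is nearly, though not perfectly, incompressible on the timescale of Physarum's contractions. A Poisson's ratio of 0.45 implies a bulk modulus roughly ten times the shear modulus, which is reasonable for polyacrylamide.

The fit works because the transmission of displacement from one plane to the other depends on Poisson's ratio, while Young's modulus cancels in a uniform slab. Casting in four layers would undermine this if the layers differed substantially in stiffness or slid over one another. Here they share one recipe, and fresh monomer penetrates the preceding layer before polymerising, interlocking the networks. Beads at 0.07% occupy far too little volume to stiffen their layers appreciably, so a single slab is an appropriate model.

The agar cap changes the load on the gel, but the measured upper displacement field already captures that load's effect. With agreement across twenty cells on replicate gels, 0.45 is a sensible value to use for traction calculations in this preparation.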